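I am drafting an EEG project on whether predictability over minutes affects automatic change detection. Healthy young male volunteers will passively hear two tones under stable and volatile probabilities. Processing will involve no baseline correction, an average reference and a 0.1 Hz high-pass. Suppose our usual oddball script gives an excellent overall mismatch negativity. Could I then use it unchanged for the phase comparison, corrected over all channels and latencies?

Look first at how the script chooses trials. If it waits for five identical tones before accepting a deviant, an excellent overall response is no assurance. With your processing, that rule sometimes fails to detect the stronger mismatch in stable phases. Noise from sparse trials and residual drift is the likely explanation.

Make two edits. Lower the required history to two or more identical tones, for both changes and repeats. Then sort the trials by preceding run length and discard surplus standards until each group holds equal numbers of the two types. Together, these edits let you detect the phase difference with your present preprocessing. Test it by contrasting the two phases' deviant-minus-standard waves.

Five repetitions also detect the interaction when a 1 Hz high-pass, a 100 ms pre-stimulus baseline and linked mastoids are all used together, although such strong filtering can distort waveforms. You have no need to switch. Keep your pipeline and write both edits into the project plan now.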